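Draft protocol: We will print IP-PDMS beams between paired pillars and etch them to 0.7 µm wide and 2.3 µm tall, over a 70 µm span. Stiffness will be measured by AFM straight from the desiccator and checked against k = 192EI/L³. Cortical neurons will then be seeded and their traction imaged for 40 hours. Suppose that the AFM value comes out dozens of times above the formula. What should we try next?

Comments: This check compares two stand-ins for the working sensor, one in different surroundings and one idealised as stress-free. When a thin member is restrained at both ends, internal stress can dominate its response and vary with its environment, so both stand-ins can be wrong together.

Here shrinkage may pull the beam taut and wetting may ease it, although nobody has confirmed that mechanism. The gap therefore needn't mean wrong dimensions or a wrong axis. Such beams lose about five-sixths of their stiffness on immersion, so the desiccator value would inflate neuronal forces sixfold. The formula falls about eightfold below even the wet stiffness, and finite elements without prestress about threefold, so either would understate them. Only a wet calibration should set the scale.

1. Print beams near the edge, and mount the substrate at 90° to push across their width.
2. Fit a calibrated tipless cantilever with stiffness k_c within threefold of 0.002 N/m.
3. In liquid, record slow curves on rigid substrate and at midspan. With S as rigid slope over beam slope and θ as cantilever tilt, calculate k = k_c/[(S − 1)cos²θ].
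4. Repeat in 37°C medium across the 40 hours, expecting little change.
5. Check linearity over the neurons' deflections. If the curve bends, use it as measured, without a large-deflection factor derived for untensioned beams.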